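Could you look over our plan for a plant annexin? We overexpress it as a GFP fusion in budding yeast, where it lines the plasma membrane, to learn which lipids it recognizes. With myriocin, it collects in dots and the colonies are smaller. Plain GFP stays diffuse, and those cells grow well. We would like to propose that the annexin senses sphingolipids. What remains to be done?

First find out whether a protein with no sensing function does the same thing. Blocking sphingolipid synthesis can drive even membrane-anchored GFP into dots in most cells and make it toxic. Plain GFP misses this because it places little load on membrane trafficking.

Add the last nine residues of Ras2 or Ste18 to GFP's extreme C terminus, keeping the annexin's vector and promoter. Make both versions if you can. In untreated cells, confirm that they reach the plasma membrane, leave growth intact and are about as abundant as the annexin.

Run all constructs with and without myriocin, at a dose that plain GFP cells tolerate well. Count cells with dots about six hours after induction, and score growth separately at about three days. Divide each construct's treated growth by its untreated growth.

If anchored GFP behaves like the annexin, report a general problem in handling membrane-targeted proteins. Only a response beyond that baseline could be particular to the annexin. Because the proteins attach differently, a match would not prove a shared mechanism, but the dots would no longer be evidence of sensing.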